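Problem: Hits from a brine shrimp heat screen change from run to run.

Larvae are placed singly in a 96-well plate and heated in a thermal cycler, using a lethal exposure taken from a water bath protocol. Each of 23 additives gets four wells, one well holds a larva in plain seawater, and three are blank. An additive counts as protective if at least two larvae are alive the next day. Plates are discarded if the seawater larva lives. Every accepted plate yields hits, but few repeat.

Test fewer additives and give plain seawater as many wells as each one. Keep plates with living controls, because they tell you what the exposure really does.

The borrowed setting may rest on very few larvae, and a cycler heats differently from a bath. If half survive unaided, an inert additive meets your rule 69% of the time, producing about sixteen false hits per plate. The single control still dies on half of those plates. Raising the temperature slightly does not establish that it kills everything.

Run untreated larvae first to estimate survival in your instrument. Then allow 16p(1 − p)/d² + 2/d larvae per group, where p averages the expected control and treated survival and d is the gap between them. This gives roughly 80% power at two-sided 5% significance. For 50% against 90%, it means 26 wells each, so a plate holds two additives and a control.

Randomize well positions and compare each additive with that plate's controls using Fisher's exact test. Treat all earlier hits as unconfirmed.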